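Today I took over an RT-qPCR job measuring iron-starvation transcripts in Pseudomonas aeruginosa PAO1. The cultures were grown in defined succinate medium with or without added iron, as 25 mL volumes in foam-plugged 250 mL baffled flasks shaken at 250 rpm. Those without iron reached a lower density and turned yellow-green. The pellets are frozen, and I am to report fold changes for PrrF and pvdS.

Fold changes like these arise when iron falls, the Fur repressor releases its targets, and cells transcribe them. That requires cells still capable of responding. During anaerobic growth on nitrate, omitting iron can nearly stop growth with hardly any induction, possibly because that form of respiration demands so much iron. There I would add the Fe(II)-binding protein calprotectin to replete medium, although reports on that are mixed and I would test it first.

These cultures, however, were shallow and shaken hard in baffled flasks with foam plugs. They were respiring oxygen, and omission works under those conditions. Their color also fits pyoverdine production, so I will use the pellets as they are.

I will extract RNA by a method that retains small RNAs, treat it with DNase, and include controls without reverse transcriptase. After checking primer efficiencies and reference gene stability, I will calculate 2^(−ΔΔCt) against the iron-supplemented cultures. Increases in PrrF and pvdS can be read as an ordinary iron-starvation response.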